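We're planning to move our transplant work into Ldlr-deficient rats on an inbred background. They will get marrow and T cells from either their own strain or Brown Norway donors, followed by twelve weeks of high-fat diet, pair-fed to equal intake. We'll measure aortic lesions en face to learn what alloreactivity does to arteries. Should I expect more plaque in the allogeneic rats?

The familiar objection is that sick rats eat less fat, but your pair-feeding covers that.

What prevents a prediction is that you are changing who supplies the lesion's cells along with whether they react against the host. Two influences that always travel together show up only as a net result, which can even point opposite to the one you care about.

Your allogeneic rats will have Brown Norway macrophages. If those are less inclined to form plaque, damaging alloreactivity could look harmless or beneficial. In B6.Ldlr−/− mice, grafts from resistant BALB/b donors can give smaller lesions than syngeneic grafts while their T cells still worsen disease, probably through donor background. Even the mouse findings vary among labs, and I can't tell you the direction in rats.

Find out by giving each strain's marrow without T cells, depleting it of resident T cells if it causes graft-versus-host disease alone. The gap between those groups gauges the donor effect. Then base your conclusion on Brown Norway marrow with versus without added T cells. That is where harmful alloreactivity should increase plaque, while the corresponding syngeneic pair should barely differ.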